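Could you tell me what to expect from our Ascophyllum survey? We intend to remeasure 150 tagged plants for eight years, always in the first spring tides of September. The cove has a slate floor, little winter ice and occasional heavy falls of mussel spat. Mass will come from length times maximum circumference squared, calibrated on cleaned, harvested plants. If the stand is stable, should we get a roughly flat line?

Most people would worry about the seasonal weight of reproductive tips, but your fixed September visit takes care of that.

My concern is that you infer the amount of one thing from a measurement to which other things can contribute. Their share gets booked under the wrong name, and the estimate comes out too large. Sludge tests have this trouble when they count all vanished dissolved carbon as biodegraded: some polymer carbon leaves the water uneaten, probably by sticking to sludge or glass.

In your cove, the uninvited contribution will come from mussels growing among the shoots and thickening the bundle. So expect bumps after heavy settlement, and apparent declines when the mussels go, even in a stable stand. The size of the inflation hasn't been measured, but with a squared term, a tenth more girth means about a fifth more estimated mass. Field experience adds a second difficulty: byssus threads bind the shoots, and freeing them breaks off the very tissue you are following.

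Change the measurement before your first visit. For plants over 10 cm, take length and the circumference around all shoots 2–3 cm above the holdfast, noting any fouling without disturbing it. Use length alone for those of 2–10 cm, fitted separately. Calibrate log mass against log(length × basal circumference) on about 200 plants outside the plots. Allow for roughly twice the log-scale scatter of maximum girth, and judge stability from plot totals.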